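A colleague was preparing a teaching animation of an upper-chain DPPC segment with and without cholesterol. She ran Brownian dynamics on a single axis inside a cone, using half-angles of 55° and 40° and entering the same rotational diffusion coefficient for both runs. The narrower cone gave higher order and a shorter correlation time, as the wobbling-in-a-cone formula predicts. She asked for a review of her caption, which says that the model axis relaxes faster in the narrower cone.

The caption is right. Inferring faster relaxation from tighter confinement fails when diffusion also changes. In atomistic fluid DPPC, cholesterol can slow diffusion enough to leave the segment's correlation time almost unchanged, although results differ between labs, so any claim about bilayers needs its own check. Here, however, the diffusion coefficient is an input shared by both runs. The axis explores a smaller range at the same rate and therefore finishes sooner. She can use the usual cone formulas, including S = cos θ(1 + cos θ)/2, and keep the caption.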